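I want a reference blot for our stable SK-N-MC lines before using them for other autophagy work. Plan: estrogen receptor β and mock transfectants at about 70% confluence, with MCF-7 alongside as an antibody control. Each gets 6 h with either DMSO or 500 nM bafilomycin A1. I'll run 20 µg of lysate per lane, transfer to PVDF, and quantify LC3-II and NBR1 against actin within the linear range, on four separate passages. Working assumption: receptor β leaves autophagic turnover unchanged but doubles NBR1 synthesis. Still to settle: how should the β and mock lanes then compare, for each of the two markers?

Each band reports a pool set by production and removal. Bafilomycin stops lysosomal removal, so the increase over DMSO approximates what would have been degraded in those six hours. If NBR1 synthesis doubles while the same fraction is cleared per hour, both its resting pool and that increase double. LC3-II need not follow, because more cargo receptor does not require more autophagosomes.

Could impaired fusion or clearance mimic this? To double NBR1, clearance would have to fall by roughly half or more. That should also raise basal LC3-II and shrink the fold response to bafilomycin, so your paired lanes would expose it, and your assumption gives no reason to expect it. Incomplete inhibition could blur the comparison, but 500 nM for six hours should be ample. If receptor β did nothing, both markers would simply match mock under each treatment.

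Expect LC3-II to be about equal in β and mock with DMSO, and to rise to the same higher level with bafilomycin. NBR1 should be about twice as strong in β as in mock under both treatments, with the same fold rise on bafilomycin and about twice the absolute increase. That larger increase reflects more NBR1 passing through an unchanged pathway.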